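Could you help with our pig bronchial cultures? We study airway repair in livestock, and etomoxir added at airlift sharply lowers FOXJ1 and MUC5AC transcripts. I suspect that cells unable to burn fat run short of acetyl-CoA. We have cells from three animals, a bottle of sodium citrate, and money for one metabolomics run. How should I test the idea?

Most people would add 5 mM citrate to the inhibited cells and confirm that acetyl-CoA rises. However, citrate or acetate at that dose can itself block airway differentiation despite pH correction, possibly by feeding back on fat oxidation. You could deliver the metabolite and still see no rescue.

Save the metabolomics money for now. From each animal, grow vehicle (V), etomoxir (I), citrate (S) and combination (B) wells with equal pH and sodium, and keep day 0 RNA. Using mean log expression, first calculate (S − I)/(V − I), roughly the best rescue you could expect. If it is near zero, the observed rescue, (B − I)/(V − I), is uninformative. Find a harmless lower dose, if one exists, and repeat before measuring metabolites.

Separately, leave fat oxidation intact and inhibit SLC25A1 and ATP citrate lyase individually from airlift. Fewer mature ciliated cells in healthy cultures would fit a cytosolic shortage. Results are mixed across labs, so check this in pig cells. Before believing a negative, confirm that histone acetylation fell and try knockdown or BMS-303141.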